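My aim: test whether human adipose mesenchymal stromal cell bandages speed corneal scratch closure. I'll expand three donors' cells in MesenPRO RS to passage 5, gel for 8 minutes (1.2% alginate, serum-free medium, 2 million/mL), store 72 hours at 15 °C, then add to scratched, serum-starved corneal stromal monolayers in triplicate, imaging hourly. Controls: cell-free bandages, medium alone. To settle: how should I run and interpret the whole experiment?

What my camera measures is uncovered area, which shrinks when cells migrate, spread or divide. So what could change it if the adipose cells contributed nothing?

The gel is my first candidate. Calcium-set alginate can release enough calcium to stimulate starved stromal cells, so any bandage might beat medium alone. My cell-free bandages account for that, provided they share the same gelation, washing and 72 hours at 15 °C.

I also wonder about serum carried over from MesenPRO RS, because it would travel only with the cells. However, that medium contains just 2% serum, and washing before encapsulation should leave far too little to drive closure.

Could a bandage hide a benefit by rubbing the monolayer or obscuring the scratch? That would affect both bandage groups, and supporting the gels clear of the cells largely removes it.

I would therefore run the experiment as planned, checking viability after storage, matching starting scratch widths and following the same fields hourly. My main comparison is the closure rate with cell-loaded versus cell-free bandages, averaging the triplicates within each donor. Cell-free bandages versus medium tells me separately what the carrier does. If the cells offer nothing, the two bandage curves should overlap, even if both beat medium. If loaded bandages are consistently faster across donors, I can conclude that the stored cells release something that speeds closure, although separating migration from proliferation would take cell tracking or EdU labelling.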